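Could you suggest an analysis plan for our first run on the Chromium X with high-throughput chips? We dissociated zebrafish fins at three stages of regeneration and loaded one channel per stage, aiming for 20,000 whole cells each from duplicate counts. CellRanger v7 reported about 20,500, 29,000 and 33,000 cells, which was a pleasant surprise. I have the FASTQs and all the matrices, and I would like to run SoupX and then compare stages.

Check those extra cells before you run SoupX. They may be empty droplets, which look like pure contamination and can push its estimate up severalfold. You would then strip real expression from two stages and might mistake that for regeneration biology.

Plot a histogram of log UMIs per called barcode for each channel. Leave the first alone if it has no suspect peak. If the others show a separate low peak, rerun them with `--force-cells=24000`, which is 20% above your target. Changing `--expect-cells` will not impose a cap.

When you replot, you want the low peak smaller but still present. If it has gone, you may be losing good cells, so try 28,000. Then choose a threshold in each channel's own valley. Cluster provisionally and drop the barcodes beneath it, unless distinctive markers identify them as real RNA-poor cells.

Recluster, give SoupX those cells, their clusters and the entire raw matrix, and read the `autoEstCont` result before running `adjustCounts`. Up to about 10% is common. The margin is only a starting guess for fins, so make sure the estimate holds at nearby caps.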